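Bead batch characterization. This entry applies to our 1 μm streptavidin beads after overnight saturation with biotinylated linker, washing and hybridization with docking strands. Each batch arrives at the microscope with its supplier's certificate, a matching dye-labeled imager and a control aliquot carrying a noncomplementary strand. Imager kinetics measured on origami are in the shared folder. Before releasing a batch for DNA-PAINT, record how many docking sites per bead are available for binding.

1. Plan for 10² to 10³ sites per bead. The certificate may imply 3 × 10⁵, but imagers can find a thousandfold fewer. Packing estimates and bulk assays also ignore accessibility. This expectation comes from one product without independent loading measurements, so measure every batch.

2. Use HILO illumination and an astigmatic lens, because TIRF samples only the bottom of a bead.

3. Set n = k_on × c × t near one. With k_on = 10⁶ M⁻¹ s⁻¹, 500 pM for 30 minutes gives 0.9. Take 100 ms frames and lower c if spots overlap. A concentration chosen from the certificate would give almost no events.

4. Locate beads by autofluorescence, so that silent ones are included, and isolate clouds with DBSCAN. Exclude misshapen clouds, and note the fraction of beads indistinguishable from background.

5. Merge localizations in consecutive frames, because one visit can span several exposures. Split groups separated by more than the mean lateral uncertainty, then total the events E per bead. Avoid whole-bead qPAINT when events are simultaneous, since overlap hides dark intervals.

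6. Simulate beads over a range of site numbers N, using binding rate k_on × c, the imager's off-rate and your movie length. Plot E against N and read each bead's N from that curve. This corrects for both unvisited and revisited sites. As a check, 360 events at n = 0.9 should correspond to about 400 sites.

7. Repeat with half the movie and another concentration, since the site count should depend on neither. Confirm that the control gives far fewer events.

8. Record the distribution as origami-equivalent accessible sites, together with k_on. A slower true rate lowers the count proportionally without failing these checks, so later models must use the same rate. The count does not measure total DNA, and densities above about 2,000 sites per μm² are untested.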